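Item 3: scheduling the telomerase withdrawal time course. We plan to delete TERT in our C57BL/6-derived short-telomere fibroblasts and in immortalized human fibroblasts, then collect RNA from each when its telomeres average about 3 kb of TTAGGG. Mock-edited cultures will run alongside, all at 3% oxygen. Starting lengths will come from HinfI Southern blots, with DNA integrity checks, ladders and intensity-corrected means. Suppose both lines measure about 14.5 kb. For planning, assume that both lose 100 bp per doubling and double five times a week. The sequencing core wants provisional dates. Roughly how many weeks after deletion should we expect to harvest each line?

At 100 bp per doubling and five doublings a week, each line loses 0.5 kb weekly. Going from 14.5 to 3 kb would take 23 weeks, provided both numbers measure the same thing. They don't, though. The target is TTAGGG alone, whereas a HinfI fragment also includes everything between the repeat tract and the nearest cutting site. Each kilobase of that extra DNA brings the harvest forward two weeks.

Integrity checks, ladders and intensity correction deal with degradation, sizing and the stronger signal from long fragments, but none removes this offset. Mock editing and low oxygen don't reveal it either.

For human cells, an allowance of roughly 2 to 4 kb is reasonable. That leaves 10.5 to 12.5 kb of repeats and puts the harvest at 15 to 19 weeks. I can't carry that allowance over to the mouse line. Its chromosome ends have different adjacent sequences, including repetitive DNA that can be poor in restriction sites, so the offset could be considerably larger. That is easy to overlook with ordinary long mouse telomeres, but here it might be half the fragment. For illustration, an offset of 6 to 8 kb would leave 6.5 to 8.5 kb of repeats, reaching the target in only 7 to 11 weeks. Identical blots could thus conceal harvest dates two months apart.

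The errors also have unequal costs. An early booking can be postponed, and RNA can wait in a freezer, whereas a late harvest risks profiling arrest or crisis instead of the intended telomere length. More HinfI blots along the way would carry the same ambiguity, so the useful measurement is of the repeat tract itself, made on starting DNA from both lines by telomere long-read sequencing.

I would give the core about week 17 for the human line and a deliberately early placeholder of week 8 for the mouse line, whose date these blots cannot establish. Then I would get that baseline measurement and reset each date to two weeks for every kilobase of measured repeat above 3 kb.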